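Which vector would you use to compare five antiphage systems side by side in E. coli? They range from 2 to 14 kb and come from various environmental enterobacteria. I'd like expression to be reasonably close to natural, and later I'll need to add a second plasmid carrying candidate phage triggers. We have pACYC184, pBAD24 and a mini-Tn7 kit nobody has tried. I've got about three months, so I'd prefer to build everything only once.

I'd use pACYC184, with each system under its own promoter. At roughly 15 copies it gives modest expression, can carry 14 kb, and is compatible with pBAD24, leaving that free for your triggers.

Take each operon with about 300 to 500 bp upstream and assemble it in the same position and orientation, replacing the tet gene and its promoter, ideally between terminators. Select on 25 µg/mL chloramphenicol. Start the 14 kb one first, in three or four Gibson fragments, and sequence every plasmid in full. Compare them against empty vector in one host, such as MG1655 ΔhsdR, which won't restrict unmethylated assemblies.

Transform each assembly directly into that host as well as your cloning strain, and stock it where it stays intact. An active defence operon can come back mutated from a cloning strain, possibly because it harms that host. If clones carry different inactivating changes, switch hosts before screening more.

Mini-Tn7 is closer to natural dosage and stable without selection, so it's better if single copy is essential or a system proves toxic. However, an untried kit could eat much of your three months, and weak protection can disappear at one copy. Flank all five inserts with the same rare restriction sites so you can move them without rebuilding.

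Foreign promoters may be quiet in E. coli, so check transcription before calling any system inactive. When you add the triggers, keep them repressed with 0.2% glucose until you induce with arabinose, since leaky expression can kill the cells and select for broken systems.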